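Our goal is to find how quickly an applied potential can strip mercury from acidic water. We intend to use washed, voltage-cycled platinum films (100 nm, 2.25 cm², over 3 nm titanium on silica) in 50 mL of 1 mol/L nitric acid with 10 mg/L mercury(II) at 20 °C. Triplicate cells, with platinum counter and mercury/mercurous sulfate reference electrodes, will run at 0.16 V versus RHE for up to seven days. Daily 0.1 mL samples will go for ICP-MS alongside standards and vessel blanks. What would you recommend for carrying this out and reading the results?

At 0.16 V versus RHE, mercury(II) is reduced at the platinum surface and moves into the film to form an alloy, chiefly PtHg4. Each cell holds 0.5 mg of mercury, or about 2.5 µmol, and each film contains about 2.5 µmol of platinum. At four mercury atoms per platinum, complete removal uses only about a quarter of the capacity.

Could immersion alone account for much of the change? Without a supply of electrons, uptake should stop at around a monolayer, roughly 1 µg on this area, or 0.2% of your mercury. Platinum is essentially inert in 1 mol/L nitric acid at 20 °C, and the applied potential holds the alloy well below where it oxidizes. Neither process will appreciably distort the curve, so you can attribute removal beyond the vessel blanks to the applied potential.

Calibrate the reference against RHE in your acid; the setpoint will be roughly −0.48 V for a saturated potassium sulfate type. Keep it behind a salt bridge, cover the cells against evaporation, and keep stirring and geometry identical, since the rate depends on mass transport. Take a time-zero sample and add a few during the first day, when concentration should fall fastest. Dilute samples straight away into acid containing HCl or gold to stabilize mercury, match the standards to that matrix, and rinse thoroughly between ICP-MS measurements. Daily sampling removes under 2% of the volume. Take the final sample and withdraw the film with the potential still applied.

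Plot C/C₀ for each cell alongside the blanks, and report the times to 50% and 90% removal with their spread. Where ln(C/C₀) is linear, fit a first-order constant and multiply by volume over area, about 22 cm, for comparison with other cells. Expect removal over roughly days, possibly slowing as the alloy thickens. Take the rate from ICP-MS, because oxygen reduction and other side reactions also contribute to the current.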